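A hasty reader of a rabies tracing experiment counts every labelled neighbour as an input to the chosen neurons. Yet the tracer's receptor, supposedly silent in other cells, apparently leaks enough to let it enter some directly. Local connections are then overcounted.

Similarly, physiologists try to silence an anion current in neutrophils by preventing swelling and replacing chloride. But exchange with the recording pipette's solution activates it anyway, and the substitute ions still pass, inflating small currents. In both cases, something nominally shut down remains active enough to matter.

**Exercise**

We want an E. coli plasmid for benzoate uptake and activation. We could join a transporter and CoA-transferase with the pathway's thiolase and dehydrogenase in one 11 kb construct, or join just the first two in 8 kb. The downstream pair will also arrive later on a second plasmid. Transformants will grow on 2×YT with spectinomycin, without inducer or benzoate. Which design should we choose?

**Solution**

The smaller design needs two omissions to be absolute, and neither is. Uninduced genes leak, like the tracer's receptor. Yeast extract supplies traces of benzoate derivatives, just as a chloride-free bath still supplies ions that pass. Because the host cannot use benzoyl-CoA, its limited CoA probably becomes trapped. Correct clones go missing, and the assembly takes the blame.

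Background labelling can be subtracted, but missing clones call for a change of design. Choose the 11 kb construct, which should be easier to recover despite its size. The thiolase and dehydrogenase make more readily hydrolyzed thioesters, and need only keep pace with a trace flux. Duplicating them on the second plasmid causes no apparent trouble. Insert them no later than the step that unites transporter and transferase, then verify uptake and thioester formation.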